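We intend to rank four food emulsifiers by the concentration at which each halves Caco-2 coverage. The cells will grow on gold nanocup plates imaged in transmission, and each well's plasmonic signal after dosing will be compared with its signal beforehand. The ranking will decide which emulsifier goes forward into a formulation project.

The fraction remaining is the blank-corrected signal after dosing divided by that before. A weak denominator magnifies noise, so the ranking depends on good initial attachment. Bare gold, poly-L-lysine and collagen IV all give poorer attachment and signal than polyethyleneimine (PEI), and 10,000 cells give sparse readings. Hence coat with 100 µg/mL PEI, wash twice with sterile water and seed 20,000 per well. The gain varies between labs, so verify it against bare gold on plate one. Whether PEI alters treatment responses is unsettled, so dose collagen-coated wells too, and advance an emulsifier whose rank holds on both.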